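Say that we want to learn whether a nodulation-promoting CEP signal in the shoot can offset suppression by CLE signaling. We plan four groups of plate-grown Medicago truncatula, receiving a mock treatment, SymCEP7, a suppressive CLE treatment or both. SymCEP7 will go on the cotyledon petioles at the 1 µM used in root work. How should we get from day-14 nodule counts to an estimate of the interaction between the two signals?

Let M, P, L and B be the mean counts for mock, SymCEP7, CLE and both. The SymCEP7 effect alone is P − M, and its effect in the presence of CLE is B − L. On an additive scale, the interaction is therefore I = (B − L) − (P − M).

For I to describe a promoting signal meeting a suppressing one, P − M must be positive. Its sign depends on where the peptide goes and how much is given. On roots treated from about 48 hours before inoculation, it is positive at 1 µM. On petioles, it is negative at 1 µM, indistinguishable from zero at 100 nM, and positive from 10 pM to 10 nM. The proposed design would thus combine two inhibitory treatments, and no later arithmetic could recover the intended comparison.

It follows that both SymCEP7 groups need at least a hundredfold dilution. Give them 10 µl of 10 nM, beginning at or before inoculation, with daily top-ups for five days. Then use B − L to measure how much nodulation SymCEP7 restores, and I to judge whether CLE changes the size of that gain.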